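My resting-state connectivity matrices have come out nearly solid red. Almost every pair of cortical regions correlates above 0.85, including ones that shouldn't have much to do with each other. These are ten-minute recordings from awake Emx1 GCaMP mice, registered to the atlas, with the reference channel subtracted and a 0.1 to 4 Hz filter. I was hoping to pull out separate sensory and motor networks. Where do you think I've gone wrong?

You may have done nothing wrong. Awake cortex has a strong shared signal tied to movement and arousal, and it often swamps network structure. Try regressing the mean trace within your brain mask out of every region, then recompute the correlations. You should see matching left and right areas pair up, and somatomotor regions separate from visual and retrosplenial ones.

If that doesn't work, or you want to find the source, check these in order:

- Movement bouts may dominate. Use video or wheel data to keep only quiet periods, dropping a few seconds around each bout.
- Reference subtraction may leave or add a common signal. Convert each channel to ΔF/F and fit the reference per pixel. Vessel patterns in seed maps suggest residual hemodynamics.
- Illumination may fluctuate. If a patch outside the brain tracks the cortex, regress it out and check the LEDs and shielding.
- Some Emx1 GCaMP6 crosses, particularly Ai93, have epileptiform events. Look for large, brief, stereotyped spikes in unfiltered traces, and exclude affected mice.

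Global regression creates negative correlations, so don't read those as inhibition, and report both versions. Partial correlation or ICA is a good alternative for separating networks. Somatosensory and motor cortex are tightly coupled, so expect them to group partly by body part even in clean data.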